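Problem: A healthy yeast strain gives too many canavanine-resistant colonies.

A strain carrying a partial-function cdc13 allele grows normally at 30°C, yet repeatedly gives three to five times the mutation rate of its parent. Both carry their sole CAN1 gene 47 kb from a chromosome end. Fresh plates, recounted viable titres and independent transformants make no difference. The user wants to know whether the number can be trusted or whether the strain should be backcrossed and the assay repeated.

Likely cause: This is about the increase to expect at that position. Normal growth does not confine resection to the chromosome tip. A small subpopulation can expose over 70 kb of single-stranded DNA, survive, and contribute most of the mutations. Backcrossing will not remove an effect caused by the capping allele itself.

What to do:

1. Test position first, because it best separates this cause from a general mutator. In both backgrounds, with native CAN1 deleted, add strains with the reporter near 30, 70 and 100 kb. Expect increases of roughly sevenfold, twofold and none, respectively. A general mutator should raise the innermost site too.
2. Score Ddc1 foci at 30°C. Uncapping can be evident in a sizeable minority of a thriving culture.
3. Restrict the warm period to test growth. Maintain strains and incubate selection plates at 23°C.
4. Grow twelve or more cultures of each strain, adding extra where the effect is twofold or smaller. From mutant frequency f and final cell count N, solve μ = f/ln(Nμ) iteratively. Compare median rates and their 95% confidence intervals.
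5. For sites distal to the last essential gene, make a linked ADE2 the only functional copy. Resistant colonies on low adenine are red after arm loss and white after mutation. Count them separately.
6. Delete REV3, which should abolish the surplus. Separately, apply about 45 J/m² of UV to strains with two linked reporters. Double mutants specific to the capping mutant, altered at pyrimidines of the unresected strand, confirm single-strand exposure.
7. Inspect the region for inverted repeats. Copies of about 300 bp can fold back and cause rearrangements even when 30 kb apart, and close pairs can do so at about 75% identity.

Limits: The distances derive from just one allele on one arm, so rely on step 1 for your own strain and temperature. No increase is expected under fully permissive conditions. The assay detects long tracts in survivors and does not measure average resection.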